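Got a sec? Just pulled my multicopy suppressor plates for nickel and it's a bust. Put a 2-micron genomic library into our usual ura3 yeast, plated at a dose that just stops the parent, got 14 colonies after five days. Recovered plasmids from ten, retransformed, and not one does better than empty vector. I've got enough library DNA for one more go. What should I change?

Your colonies were probably spontaneous resistant mutants or late escapers, so recover the library before selecting.

- Transform onto SC-Ura without nickel, aiming for at least 20,000 colonies. Pool and freeze them so you can screen repeatedly.
- Titrate nickel against empty vector at your screening density, keeping pH and histidine constant, since both affect toxicity.
- Plate about 100,000 cells each at 0.75, 1, 1.25 and 1.5 times the inhibitory dose, alongside empty vector, and pick early colonies.
- Before recovering plasmids, check that resistance disappears after curing on 5-FOA.

Cure your original 14 first. Any that lose resistance may have carried several plasmids, so test more E. coli clones from those. If the new plates yield nothing, passage the pool in partly inhibitory nickel to enrich weak suppressors.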